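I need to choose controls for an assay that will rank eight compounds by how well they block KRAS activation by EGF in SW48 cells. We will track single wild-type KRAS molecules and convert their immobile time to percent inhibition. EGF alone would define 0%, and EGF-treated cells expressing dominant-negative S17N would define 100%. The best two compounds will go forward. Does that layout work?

Immobile time comes from software adding up the stretches in which a molecule barely moves, whether or not it carries GTP. For wild-type and oncogenic KRAS, that total broadly follows activation. Yet inactive S17N exceeds both in EGF-stimulated SW48 cells. Using it to define full inhibition could reverse your scale and put the best compounds last.

Experience with this mutant differs among labs, so begin with a pilot. Track S17N, wild-type and G12D at equal expression, in about 20 cells each, starved of serum for 1 hour. Image before and 3.5 minutes after 10 nM EGF.

If S17N is clearly more immobile than unstimulated wild-type, a practical 100% control is starved wild-type, either without EGF or with 100 nM cetuximab added 12 hours before imaging and maintained throughout. Calculate percent inhibition as 100 × (E − C)/(E − R), where E, C and R are the immobile fractions for EGF alone, EGF plus compound and the reference. Advance the two highest-ranking compounds that also lower KRAS-GTP in a pull-down.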